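Would your best method still come first if the contest were held again on slightly different terms?

For researchers piecing together RNA sequences without a reference genome, it often would not. One standard score rewards recovering everything, even with duplicates. Another rewards clean, nonredundant sequences, even in fragments. Either gives a clear league table, but the two tables are nearly upside down relative to each other.

Vaccine researchers can keep the score and still get a new answer. Separate batches of rabbits given the same vaccine can produce antibodies of different potency, and nobody knows why. Testing old and new samples side by side controls the assay while leaving that batch difference untouched.

Neither a single score nor a single batch reveals how far its replacement would disagree. We ask our imaging users to consider this in requests like the following.

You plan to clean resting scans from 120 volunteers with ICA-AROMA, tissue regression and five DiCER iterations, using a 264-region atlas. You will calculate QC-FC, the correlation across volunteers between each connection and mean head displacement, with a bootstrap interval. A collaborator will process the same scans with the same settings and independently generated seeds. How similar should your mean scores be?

Each pass through the pipeline resembles one batch of rabbits, and your bootstrap sees only that pass. Here the source of disagreement is known: ICA starts randomly and removes different components each time. Your collaborator could find a positive motion association where you find a negative one, with neither of you making a mistake. Adding a second score, which helps with RNA assemblies, would leave this variation unmeasured.

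AROMA's randomness does not wash out over a cohort, and DiCER amplifies it. Be prepared for scores spread over roughly 0.1, although your own spread must be measured. Sharing a seed would only reproduce one arbitrary result.

Book enough computing time for about ten differently seeded runs. Confirm that the decompositions differ, and redo tissue regression, DiCER and connectivity for each. Calculate both signed mean and median absolute QC-FC per run, then report the mean, minimum and maximum of each.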